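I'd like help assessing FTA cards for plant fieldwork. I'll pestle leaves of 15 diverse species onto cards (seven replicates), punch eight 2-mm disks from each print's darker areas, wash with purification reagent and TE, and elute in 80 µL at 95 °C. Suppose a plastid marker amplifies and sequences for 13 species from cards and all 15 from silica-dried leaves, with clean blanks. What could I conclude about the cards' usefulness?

The silica results show that the primers work in all 15 species, and the clean blanks argue against contaminated reagents, so the two failures point to the card workflow.

Could those leaves simply have left too little material on the card? They could, but you are pooling eight disks from the darkest areas, and plastid DNA is present at hundreds of copies or more per leaf cell, so even a modest print should supply enough template. More importantly, pressing is part of the method you are assessing. A leaf that transfers poorly is a real limitation of the cards, just as one that leaves PCR inhibitors behind would be. The cause would matter for rescuing those two species, but it changes neither their score nor the 13 successes.

You could conclude that FTA cards are a useful way to collect material for plastid PCR and sequencing, working for 13 of these 15 species (87%). Report the successes out of seven replicates for each, and keep using silica for the two that failed.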